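# Truncating Ist2 to relocate Osh6

In budding yeast, Ist2 tethers the ER to the plasma membrane, and its long disordered tail binds the lipid transporter Osh6. Deleting the plasma-membrane-binding end (residues 878–946) looks like an easy way to spread both proteins over the ER. However, N-terminally BFP-tagged Ist2[1–877] mislocalizes in ist2Δ cells and looks aggregated, even with its native promoter on a low-copy plasmid. A resulting phenotype could therefore reflect loss of working protein rather than loss of tethering. Results differ between labs, so check your own construct in step 2.

The mislocalization comes from losing C-terminal membrane attachment, and an unrelated lipid anchor corrects it. The tail without its transmembrane domain also fares badly, giving very weak, sometimes punctate fluorescence. The tail may aggregate in cells unless both ends are held, but this has not been shown, and the problem could be specific to these constructs. Whether it extends to other tags, cut points or tethers is not established. On liposomes, one anchor is enough for the purified tail to recruit Osh6.

1. Build the truncation alongside a control ending in a CAAX prenylation motif, using the native promoter and a low-copy plasmid. CAAX restores normal localization, though transport function is not established. It reattaches the tail to the plasma membrane, so it will not move Osh6 to the general ER.

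2. Image several ist2Δ transformants beside full-length Ist2, with an ER marker. If the truncation spreads evenly through the ER, including the nuclear ring, confirm that it is intact and recruits Osh6, then use it. If it is clumped, faint or elsewhere, redesign it. If you cannot image, do not rely on the truncation.

3. To redesign, first try another tag or cut point, or graft the Osh6-binding region (residues 704–761) onto another ER protein. Both options are untested. Try several graft positions, because this region recruits Osh6 poorly when placed next to the transmembrane domain in a long Ist2 tail.

4. If you only need a shorter tether, delete internally and keep both anchors. The binding region alone makes too short a linker, but 23 extra residues on its ER side give normal localization and phosphatidylserine transport.

5. Assess Osh6 recruitment and function separately, using the binding mutant Δ736–743 as a negative control. One workable functional assay is growth rescue of ist2Δ psd1Δ cells without ethanolamine, after preculture with 2 mM ethanolamine.

Attribute a phenotype to Osh6 relocation only if the construct is intact, reaches the intended membrane and recruits Osh6 there. Otherwise, redesign it.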